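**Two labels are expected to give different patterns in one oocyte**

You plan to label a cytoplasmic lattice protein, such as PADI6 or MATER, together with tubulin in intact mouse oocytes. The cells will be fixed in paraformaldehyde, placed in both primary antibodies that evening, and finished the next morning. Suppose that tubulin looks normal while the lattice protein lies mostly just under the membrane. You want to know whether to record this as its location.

The telling detail is the night spent in primary antibody. In this preparation, it gives PADI6 and MATER a false cortical ring over a faint interior. Tubulin tolerates overnight staining, so its normal appearance cannot vouch for the other channel.

The main correction is to shorten the time from fixation through primary incubation. In oocytes, time counts for more than temperature, and even cells parked overnight in buffer before staining can develop the ring. Start with fresh cells and finish these steps in a day.

1. Fix for 30 minutes in 4% paraformaldehyde, then wash.
2. Permeabilize for 30 minutes in 0.5% Triton X-100.
3. Wash three times, for five minutes each, in PBS containing 1% BSA and 0.5% normal goat serum.
4. Apply primary antibody for one hour at room temperature.
5. Wash, add secondary for one hour at room temperature, wash once more, and mount.

Outcomes vary between laboratories, so test your own conditions. Reserve two portions of that fixed batch, one for overnight primary and one for overnight buffer followed by the one-hour stain. Image all three identically. Rings in the overnight portions alone mean that you need prompt staining, while an absence of rings leaves you free to use either schedule.

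A ring that survives prompt staining calls for paraffin sections or cryosections. These open the interior to antibody and should show signal across the cytoplasm, although processing or batch differences may also affect the comparison.

If you must stop partway, do so after step 4. PADI6 in oocytes keeps its pattern through a night in buffer at 4 °C at that point, but test this pause before using it for MATER. Where a long incubation is unavoidable, fixation in 10% neutral buffered formalin is workable, with partial interior signal that depends on the protein.

Record the location from freshly fixed, promptly stained cells.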